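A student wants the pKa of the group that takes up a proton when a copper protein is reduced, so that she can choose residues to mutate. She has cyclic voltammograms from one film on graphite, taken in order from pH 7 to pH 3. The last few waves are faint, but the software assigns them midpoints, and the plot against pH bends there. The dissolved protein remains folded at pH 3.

**What must she do before fitting a pKa?**

She must find which pH values the film can return from. Using a fresh film per value, in small downward steps, she scans at pH 7, the test pH and pH 7 again. She calculates final over initial baseline-subtracted peak area, and accepts only clear waves whose recovery matches a control swapped equally often at pH 7.

**Why is folding in solution insufficient?**

Acid can irreversibly inactivate an adsorbed protein while sparing the dissolved form, apparently by changing its structure on the surface. Her bend might therefore mark film damage, sending her after the wrong residues. The mechanism is unproven and the effect is not universal, which is why she must test her own protein and electrode.

**What can she report if the bend lies outside the accepted range?**

She can report the valid midpoints and say that they do not determine this pKa. Collapsed waves must be excluded from the fit. Before choosing mutations, she could try another surface, establishing its usable range from scratch.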